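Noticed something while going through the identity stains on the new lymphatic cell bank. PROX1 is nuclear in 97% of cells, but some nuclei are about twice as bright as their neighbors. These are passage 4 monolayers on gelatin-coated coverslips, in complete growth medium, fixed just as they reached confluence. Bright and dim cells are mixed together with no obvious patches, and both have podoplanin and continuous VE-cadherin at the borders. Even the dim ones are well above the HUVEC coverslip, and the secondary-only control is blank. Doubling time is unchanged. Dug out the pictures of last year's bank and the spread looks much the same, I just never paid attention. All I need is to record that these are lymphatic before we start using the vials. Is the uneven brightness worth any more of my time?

No, you can record these as lymphatic and start using the vials. Nuclear PROX1 in 97% of cells, with podoplanin, continuous VE-cadherin and clean controls, is convincing evidence of identity.

A twofold spread in nuclear brightness is ordinary for a transcription factor stain. PROX1 levels vary from cell to cell, and nuclear shape and focus add some variation of their own. Your dim cells are still clearly positive and carry the other markers, and last year's bank looked the same.

For the record, you could write: "Lymphatic endothelial identity confirmed at passage 4. Nuclear PROX1 in 97% of cells, podoplanin positive, continuous junctional VE-cadherin. PROX1 intensity varies about twofold, comparable to the previous bank, and is well above HUVEC. Secondary-only control blank." Save a representative image and the controls with their exposure settings, so you have a ready comparison for the next bank.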